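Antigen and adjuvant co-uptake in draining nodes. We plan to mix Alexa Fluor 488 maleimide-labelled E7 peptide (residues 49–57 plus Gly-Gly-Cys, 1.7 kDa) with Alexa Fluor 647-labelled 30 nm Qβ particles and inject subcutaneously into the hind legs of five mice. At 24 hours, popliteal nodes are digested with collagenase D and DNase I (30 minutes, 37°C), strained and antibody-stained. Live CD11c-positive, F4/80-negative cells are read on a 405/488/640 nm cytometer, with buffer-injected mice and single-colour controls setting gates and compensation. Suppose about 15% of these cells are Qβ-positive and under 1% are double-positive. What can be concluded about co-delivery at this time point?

Mixing does not link the two components, so each travels according to its own properties. A 30 nm particle enters lymphatics readily and is captured by phagocytes in the node. A 1.7 kDa peptide can also escape into blood capillaries, is exposed to peptidases and is poorly retained, so little should remain at 24 hours.

Could the cytometer be missing peptide that is there? Each peptide carries one dye, whereas a particle can carry many, and cells autofluoresce in the green channel. However, Alexa Fluor 488 is bright, stays fluorescent in acidic endosomes and does not need the peptide to remain intact. Internalised label is also sheltered during digestion and washing. Detection takes roughly a few thousand dyes per cell, and even a microgram of peptide contains over 10¹⁴ molecules, so efficient delivery should register above the buffer-injected controls. Trace amounts, including the few MHC complexes that can trigger a T cell, could go unseen, but this experiment asks about uptake.

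The Qβ signal shows that the injections drained and that the relevant cells were recovered. Of the 15% that took up particles, fewer than one in fifteen also carry detectable peptide. At 24 hours, simple mixing therefore delivers Qβ to popliteal dendritic cells with little co-delivery of E7 peptide to the same cells.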